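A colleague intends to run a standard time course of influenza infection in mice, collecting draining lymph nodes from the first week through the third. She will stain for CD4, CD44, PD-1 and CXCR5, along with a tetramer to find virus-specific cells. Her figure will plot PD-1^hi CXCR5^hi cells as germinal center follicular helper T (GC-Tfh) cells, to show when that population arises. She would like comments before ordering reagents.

Confirm that germinal centers exist before giving any early cells that name. GC B cell counts and sections showing GL7+ IgD-negative areas will do this. The high gate already holds virus-specific cells on days 6–7, ahead of GCs, and they carry intermediate Bcl6, far less than the gate shows later. As drafted, her curve would start too soon and merge two stages.

Because not every lab gets this result, she should add a Bcl6 antibody and compare days 6–7 with day 14, using identical gates and settings. She should record mean fluorescence intensity, since percent positive can conceal the difference. After subtracting the naive-cell value from both, she should divide the high gate's intensity by the intermediate gate's, and show the raw values alongside. A quotient near 1 indicates intermediate Bcl6.

If she sees that early, she should plot those cells as a separate stage, defined by Bcl6 and GC status. If early Bcl6 already matches day 14, GC counts and imaging should set the onset. If the gate fills only after GCs form, her figure can stay as designed.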